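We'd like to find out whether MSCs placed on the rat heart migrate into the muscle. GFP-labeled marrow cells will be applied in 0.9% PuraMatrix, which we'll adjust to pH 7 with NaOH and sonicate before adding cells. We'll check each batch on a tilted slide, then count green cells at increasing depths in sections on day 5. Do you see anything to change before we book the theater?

One step changes the state of your carrier before it meets the tissue, and your quality check is done under much gentler conditions than its use. Materials that set early and are then dispersed can still look sticky at rest. They probably lack the continuity that comes from finishing assembly in place, and so fail under repeated motion.

Your NaOH is that step. It produces compact aggregates and increases MSC death. Your sonication removes the viability penalty, and the batch will pass on the slide, but a beating heart clears nearly all of it within an hour. You would find few cells at any depth and conclude that MSCs don't migrate, when they had hardly any time to try.

Please remove the pH adjustment and keep your concentration. Unneutralized peptide with cells in HBSS is at pH 4–5, leaves viability comparable to saline for an hour, and stays on the heart. Start from a 2.5% stock, and sonicate only that untreated stock, to make it easier to pipette. Bring 29 µL to 40 µL at about 10% sucrose, and mix gently with 40 µL of cells in HBSS once the heart is exposed. Keep the slide test for rejecting runny batches, but add a few animals examined one hour after chest closure, to establish that the green layer is there at the start.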